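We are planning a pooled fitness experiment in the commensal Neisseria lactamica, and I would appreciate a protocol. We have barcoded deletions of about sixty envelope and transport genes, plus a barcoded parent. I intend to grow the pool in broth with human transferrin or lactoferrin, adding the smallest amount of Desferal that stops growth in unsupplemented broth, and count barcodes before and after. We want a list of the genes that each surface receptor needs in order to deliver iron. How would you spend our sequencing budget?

Spend nothing on sequencing until you know where receptor-null cells stop growing. Your proposed dose blocks growth on the broth's iron, but added transferrin can still feed cells by other routes. Mutants lacking essential pathway components would keep their barcode share and drop off your list. Iron release is the likely explanation, although that is inferred, and size-exclusion cleanup of the protein does not solve the problem.

1. Obtain barcoded tbpA and lbpA deletions as the receptor-null controls for transferrin and lactoferrin, respectively.
2. Grow each separately beside the parent across a Desferal series, using your intended broth and protein dose. Include buffer and non-host transferrin controls. You can start with 10–50 µg/ml, but that range comes from Moraxella on agar, so be ready to shift it.
3. For each protein, accept only doses at which its receptor mutant fails and the parent grows strongly. The ranges may differ because lactoferrin binds iron more tightly.
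4. Grow replicate pools at the low and high ends of each range, with both controls mixed in. Save a sample of the starting pool.
5. For each mutant, calculate log2 of its final ratio to the parent divided by its starting ratio to the parent.
6. Inspect the matching receptor control first. A nongrowing strain should score roughly minus the number of parental doublings. If the control keeps pace in the pool, repeat with more chelator, or test strains separately if neighbors seem to be feeding it.
7. Shortlist genes that track the receptor control at both ends. Suspect an indirect role if a mutant still grows where that control fails, or suffers on both proteins. The high dose alone can make an accessory transporter appear essential.
8. Confirm shortlisted genes individually by complementation, and use double mutants with the receptor deletion to examine suspected bypass routes.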